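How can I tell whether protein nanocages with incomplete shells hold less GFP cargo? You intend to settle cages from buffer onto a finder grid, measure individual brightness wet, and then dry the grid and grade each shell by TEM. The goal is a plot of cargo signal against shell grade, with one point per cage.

First confirm that each brightness belongs to the shell you grade. GFP-labeled bacterial cellulose nanocrystals deposited from water move and commonly clump on drying, and predrying dims them severely. Gelatin makes those crystals matchable and is worth testing on cages. Prepare otherwise identical grids with and without 1% gelatin, first warming both mixtures at 45 °C for 15 minutes and cooling them. Map around 20 wet spots each, dry, and count unmoved, separate cages. Collect the plot's data in gelatin if more cages match and their shells can still be graded.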